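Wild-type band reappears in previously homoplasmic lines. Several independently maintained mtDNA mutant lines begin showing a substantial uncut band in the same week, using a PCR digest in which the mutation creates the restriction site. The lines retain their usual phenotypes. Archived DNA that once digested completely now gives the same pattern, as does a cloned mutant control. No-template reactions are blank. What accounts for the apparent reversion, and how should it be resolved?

The digest is almost certainly failing. Because the mutation creates the site, any mutant product that escapes cutting looks wild type. The cloned control is decisive, since it cannot have reverted, and the archived DNA and unchanged phenotypes agree.

The likeliest cause is enzyme that has lost activity through age or warming, followed by a wrong or deteriorated buffer or an incubator at the wrong temperature. Next is a change on the PCR side, as a new master mix can inhibit the enzyme and a higher yield can overload it. Wild-type contamination of a shared reagent is unlikely with blank no-template reactions, provided those blanks receive the same water and diluents as the samples. Ask what was opened or changed that week.

One experiment should separate these. Amplify the cloned control, purify half, and digest both portions with the old reagents and with fresh enzyme and buffer. Use about 200 ng of product and 5 to 10 units in 20 µl for one to two hours at a verified temperature, keeping enzyme below a tenth of the volume and unpurified PCR below a third. Include lambda DNA or a plasmid with known sites. Rescue by fresh reagents identifies the enzyme or buffer, while rescue by purification identifies PCR carryover. If nothing cuts, suspect the conditions.

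If the test DNA cuts but the purified amplicon still resists, Sanger sequence the amplicon. Wild-type sequence would indicate contamination, calling for fresh reagents and template dilutions. If the assay uses a mismatched primer to complete the site, also check for a new primer lot or a switch to a proofreading polymerase, which can remove the mismatch.

Once the control cuts completely, retest the lines and disregard the affected results. There is no need to discard or rederive stocks. Run the cloned control with every batch and, ideally, redesign the amplicon to include a second, invariant site for the same enzyme, so that incomplete digestion reveals itself in every lane.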